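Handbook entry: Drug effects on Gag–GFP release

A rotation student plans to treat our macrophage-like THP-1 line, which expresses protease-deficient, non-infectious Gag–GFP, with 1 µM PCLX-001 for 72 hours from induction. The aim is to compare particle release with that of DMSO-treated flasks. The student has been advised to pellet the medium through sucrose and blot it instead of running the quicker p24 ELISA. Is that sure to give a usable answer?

Yes, provided the recovery controls show Gag. Pelleting works for this line and treatment, and shows particle release falling below detection. ELISA on whole medium gives roughly triple the vehicle p24, which makes blocked assembly look like increased budding. The likely source is soluble Gag, but pelleting is the right measurement however that antigen gets out.

1. Clear treated and DMSO media at 3,000 g for 10 minutes, so that cells and debris do not contribute Gag.
2. Spike an extra treated sample with 4 ml of DMSO-culture supernatant, to distinguish poor recovery from poor release.
3. Ultracentrifuge through 20% sucrose at 35,000 rpm in an SW 55 Ti for 1 hour at 4°C. Particles reach the bottom while soluble antigen stays behind.
4. Resuspend each pellet in 100 µl and blot 30 µl for Gag, so that lanes represent equal shares.
5. If the DMSO or spiked lane is empty, correct recovery or detection and repeat, because the run cannot be interpreted.
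6. Otherwise, read release from the blot, reporting an empty treated lane as below detection.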